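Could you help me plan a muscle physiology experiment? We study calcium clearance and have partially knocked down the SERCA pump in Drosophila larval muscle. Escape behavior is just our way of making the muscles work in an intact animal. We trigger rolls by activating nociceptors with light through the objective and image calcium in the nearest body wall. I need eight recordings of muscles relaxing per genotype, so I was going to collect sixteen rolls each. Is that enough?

Plan on about fifty per genotype. Larvae roll toward the side where they sense noxious input, which your light makes the side you image. Roughly 80% of rolls will therefore show muscles contracting into the C-bend, leaving perhaps three useful recordings from sixteen. Alternatively, drive the downstream Goro command neurons in both genotypes, since that can reveal either phase. Measure clearance only in muscles lengthening out of the bend, because vanishing into it is not relaxation. The proportion is thinly established and could differ in your knockdown, so count each genotype's views early.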